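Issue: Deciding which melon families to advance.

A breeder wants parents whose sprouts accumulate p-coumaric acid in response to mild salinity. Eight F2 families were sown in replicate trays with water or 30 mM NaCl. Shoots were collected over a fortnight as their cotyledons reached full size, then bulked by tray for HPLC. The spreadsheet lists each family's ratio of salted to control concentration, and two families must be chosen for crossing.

Diagnosis: The highest ratios may belong to the families that salt slows most. Late shoots can be several times richer in hydroxycinnamic acids, the class that includes p-coumaric acid, even at an identical stage. More late tissue then raises the bulk value without any induction. A real response confined to early or late shoots can also be buried.

Remedy: Rescreen before crossing.

1. Set early and late collection windows by germinating roughly 200 seeds per family.
2. Keep each tray's two collections apart through freeze-drying, weighing and HPLC.
3. Model family, salt, collection and all their interactions, adding a random effect for tray.
4. Rank families on their salt response within each collection, and list the late fraction of dry mass, w, alongside.
5. If one score is required, combine the early and late concentrations as (1 − w)E + wL, using that family's control w for both treatments, and take the ratio.

A family whose advantage disappears at step 5 owed it to the changed mixture. Little is known about how widely this pattern holds, so examine it in every family.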